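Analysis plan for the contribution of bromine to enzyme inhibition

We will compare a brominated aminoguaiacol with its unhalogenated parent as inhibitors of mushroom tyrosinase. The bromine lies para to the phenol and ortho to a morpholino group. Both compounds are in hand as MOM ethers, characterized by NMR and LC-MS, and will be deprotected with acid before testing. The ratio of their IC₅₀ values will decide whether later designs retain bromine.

The ratio is interpretable only if bromine survives deprotection. Methanolic HCl could contaminate this electron-rich bromide with its chloro analogue and with the very parent it is being compared against. Replicate assays would not reveal that bias. We will therefore use HBr, so that halogen released from the ring is Br₂ and can return. This explanation is provisional and experience is limited, so a small pilot will precede the batch.

The free base, at 0.1 M in dry methanol without scavengers, will receive 4 equivalents of acetyl bromide slowly at −60 °C. It will stir for 30 minutes cold and about 12 hours at room temperature. Once conversion is complete, evaporation will furnish the hydrobromide.

Release for assay will depend on LC-MS, since aromatic splitting cannot distinguish chloride from bromide. A separate peak 78 units below the ⁷⁹Br ion, or a 3:1 pair 44 below it, will put the batch on hold.

Concentrations will use salt formulas established by elemental analysis. We will then fit both inhibition curves and report the IC₅₀ ratio with its confidence interval.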